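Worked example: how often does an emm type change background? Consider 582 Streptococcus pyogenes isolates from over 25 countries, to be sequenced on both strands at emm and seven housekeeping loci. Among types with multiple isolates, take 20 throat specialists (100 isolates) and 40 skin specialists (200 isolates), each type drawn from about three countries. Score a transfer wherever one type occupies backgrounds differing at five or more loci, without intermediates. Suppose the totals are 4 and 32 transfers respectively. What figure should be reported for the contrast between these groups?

The seven housekeeping loci identify a strain's genetic background, while emm encodes a surface protein under immune selection. As a clone diversifies, its housekeeping alleles usually change one at a time, leaving a chain of close relatives. Finding the same emm type on backgrounds that differ at five or more loci, with no intermediates, is therefore reasonable evidence that emm has moved between lineages.

A transfer can only be scored if both backgrounds are sampled, so a group with more isolates or more countries per type could appear to exchange emm more often. For that to explain this contrast, the skin types would need to have been searched much more thoroughly. Here the throat group has 100/20 = 5 isolates per type, the skin group has 200/40 = 5, and both draw on about three countries per type. The opportunity for detection is comparable. Rare backgrounds will be missed in both groups, but sampling effort favours neither.

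The skin group does contain twice as many types, so the totals must be divided by the number of types examined. Throat specialists show 4/20 = 0.2 transfers per type, and skin specialists show 32/40 = 0.8. The ratio is 0.8/0.2 = 4. Working per isolate gives 0.04 and 0.16, and the same ratio. The raw eightfold difference includes a factor of two that comes simply from group size.

Precision is limited mainly by the four throat events. Treating transfers as independent counts, the standard error of the log ratio is about √(1/4 + 1/32) = 0.53, giving a rough 95% interval of 1.4 to 11.

Report about four times as many detected transfers per emm type in skin specialists as in throat specialists, 0.8 against 0.2, together with the counts and the interval.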